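Anyone who isolates cell nuclei would expect detergent to release more of them. With frozen shrimp digestive gland, however, thawing in buffer has already done that work. Adding detergent can ruin the preparation, probably by attacking the exposed nuclei.

More generally, a treatment aimed at something that no longer limits the yield brings its costs without its benefit.

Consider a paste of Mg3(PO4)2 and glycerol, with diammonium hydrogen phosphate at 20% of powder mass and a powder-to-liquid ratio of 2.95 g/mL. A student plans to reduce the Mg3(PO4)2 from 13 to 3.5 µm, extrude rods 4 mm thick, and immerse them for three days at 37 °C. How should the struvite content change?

Milling, like detergent, is supposed to make material accessible, and helps only if that is what holds the yield back. These rods appear to depend more on water supply than on grain surface. The harm takes a different form, since fines probably constrict pores and seal the exterior early, favouring dittmarite, a monohydrate, over struvite, a hexahydrate.

The student should expect struvite to fall from around 40% to a few percent, with no gain in magnesium conversion. Thin rods cannot be assumed to escape. For the most struvite, the powder should stay near 13 µm. For easier extrusion, three parts coarse should be blended with one part fine, which sacrifices some struvite but takes much less force than either powder alone.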